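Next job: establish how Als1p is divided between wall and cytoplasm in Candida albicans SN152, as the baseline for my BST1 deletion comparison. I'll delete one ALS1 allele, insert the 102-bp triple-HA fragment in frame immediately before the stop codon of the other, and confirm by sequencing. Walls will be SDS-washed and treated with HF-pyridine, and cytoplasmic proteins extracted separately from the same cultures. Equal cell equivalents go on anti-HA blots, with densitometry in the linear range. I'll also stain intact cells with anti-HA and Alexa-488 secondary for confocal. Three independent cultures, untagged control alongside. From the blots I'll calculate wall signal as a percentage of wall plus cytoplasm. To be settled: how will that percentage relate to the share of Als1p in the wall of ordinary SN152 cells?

Als1p is a GPI-anchored wall protein. In the ER, the transamidase removes its C-terminal signal peptide and attaches the anchor, whose remnant later links the protein to β-1,6-glucan. HF-pyridine releases it by cleaving that phosphodiester linkage.

An HA tag just before the stop codon sits on the discarded peptide. If processing is normal, Als1p reaches the wall untagged. If the extra 34 residues block processing, the tagged protein has no anchor and will be retained, degraded or secreted. Either way, SDS-washed walls should contain almost no HA, and intact cells should stain much like the untagged control. Any cytoplasmic signal will mostly be unprocessed protein.

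The percentage will therefore be near zero, greatly underestimating the wall share in ordinary SN152, and cannot serve as the BST1 baseline.

Redesign before transforming: place HA internally, downstream of the N-terminal signal peptide cleavage site and well upstream of the GPI attachment site. Confirm surface staining and an HF-released band before quantifying, or use an anti-Als1 antibody on unmodified cells.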